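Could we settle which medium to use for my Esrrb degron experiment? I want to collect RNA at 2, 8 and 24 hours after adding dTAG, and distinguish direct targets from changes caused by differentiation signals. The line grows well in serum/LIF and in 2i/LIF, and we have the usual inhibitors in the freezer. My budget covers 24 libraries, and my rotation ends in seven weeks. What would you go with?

I'd go with 2i/LIF. The starting population is uniform, MEK inhibition dampens the main differentiation signal, and LIF lets cells self-renew without Esrrb. In serum/LIF, Esrrb is already heterogeneous and its loss promotes differentiation, which would muddy your later samples. Use N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and your usual LIF.

CHIR99021 can let phospho-ERK return from about eight hours after feeding, so ERK may still contribute to changes in 2i. This may not hold in every lab, so check your line first.

Spend the libraries on dTAG and time-matched DMSO at 2, 8 and 24 hours, with four independent replicates. That makes 24, whereas splitting them between media would leave only duplicates.

1. In weeks one and two, adapt the cells if necessary and check degradation by western at 0.5, 1, 2 and 24 hours. Try 100 and 500 nM dTAG-13 or dTAGV-1, and take the lowest dose that clears Esrrb in about an hour. Also blot phospho-ERK and total ERK at 2, 8 and 24 hours after feeding, alongside cells adapted for two passages to serum/LIF plus 1 µM PD0325901. If only that medium keeps ERK suppressed and you need to exclude ERK effects, use it instead. Book the sequencing now, since turnaround is your main risk.
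2. In week three, collect replicates from separate passages. Feed all wells 24 hours before harvest so that medium age matches. Stagger the additions so that each replicate is harvested together at the same density, and spike the compound into the existing medium to avoid a feeding response.
3. In week four, confirm depletion in parallel wells and submit the RNA. Choose ribosomal RNA depletion and roughly 40 million reads per library, because intronic reads reveal transcriptional changes before mature mRNA falls. Check untagged cells with dTAG by qPCR for compound effects.
4. Keep weeks five to seven for sequencing and analysis, and prepare your pipeline while you wait.

Your best direct candidates will change at 2 hours, especially in intronic reads, and lie near Esrrb peaks in published ChIP-seq. Genes first responding at 8 hours will be a mixture, and those at 24 hours will be largely downstream, even in 2i.

The trade-off is that 2i/LIF may buffer some responses, so serum would be better if your main question were how Esrrb loss triggers differentiation. Freeze a parallel serum/LIF set in lysis buffer, and you can test your top hits there by qPCR.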